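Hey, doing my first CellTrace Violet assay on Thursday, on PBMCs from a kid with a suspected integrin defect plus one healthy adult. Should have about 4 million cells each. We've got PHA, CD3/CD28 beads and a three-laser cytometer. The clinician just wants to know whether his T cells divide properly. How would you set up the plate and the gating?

Run unstimulated, PHA and bead wells in triplicate for both people, and read them on Monday, day 4. Keep both stimuli, because PHA depends more on cell adhesion and can be weak in an integrin defect even when the T cells can divide.

1. Set aside about 1 million unlabelled cells each for controls. If you have the antibodies, stain some for CD18 and CD11a on Thursday.
2. Label the rest at 1 million per mL in protein-free PBS with 2.5 to 5 µM CellTrace Violet for 20 minutes at 37°C in the dark. Mix immediately for sharp peaks. Add five volumes of RPMI with 10% FBS, wait five minutes, spin and recount.
3. Plate 150,000 cells in 200 µL complete medium per round-bottom well. Nine wells need 1.35 million, which allows for losses. Fill the edge wells with PBS.
4. Add medium alone, PHA (about 5 µg/mL for PHA-P) or washed beads at one per cell. Leave out IL-2, which can mask a defect. Include unlabelled wells with and without stimulus, plus a labelled resting well for compensation.
5. On Monday, remove the beads with a magnet and stain with a near-infrared viability dye, CD3 APC, CD4 PE and CD8 PerCP-Cy5.5, or similar. Put the undivided peak high but on scale, and collect at least 10,000 live T cells per well.
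6. Gate scatter generously to include blasts, then singlets, live cells, CD3, and CD4 or CD8. Set the undivided gate from each person's own unstimulated wells.

Report viability, percent divided and division index beside the control, which should show several peaks with most cells diluted. If it doesn't, repeat the assay.

Good division with beads but weak division with PHA means his T cells can divide, and would fit an adhesion problem. If both are poor, check viability, sample age and immunosuppressants, then confirm in a clinical lab. Don't judge by clumping, as his cells may divide without forming clusters.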